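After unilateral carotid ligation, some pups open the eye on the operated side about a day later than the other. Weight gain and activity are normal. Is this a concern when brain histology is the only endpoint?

No, a day's delay in otherwise thriving pups is not a concern for brain histology. The likeliest cause is mild ptosis from disturbing the sympathetic fibres beside the carotid, although reduced blood flow to the orbit may contribute.

Keep these pups in the study, let the lids open on their own, and note the delay without treating it as a measure of brain injury. Separating the artery cleanly from the neighbouring nerves, with little traction, may make it less frequent. Ask the vet to look only if there is swelling, discharge or clouding, or the eye stays shut for several more days.

If you later add visually guided behavioural tests, check vision first, because ligation can also injure the retina on that side.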